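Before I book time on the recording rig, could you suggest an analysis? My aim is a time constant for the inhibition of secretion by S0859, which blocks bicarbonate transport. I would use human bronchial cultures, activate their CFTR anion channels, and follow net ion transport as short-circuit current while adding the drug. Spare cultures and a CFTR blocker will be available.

In these cultures, S0859 produces a small, brief rise before a modest fall, so fitting from addition can distort your answer.

Block CFTR in the spares and time the rise against solvent alone. Then try fitting your unblocked traces with an exponential starting after it ends. You can instead try subtracting the blocked response, but only if it returns to baseline. S0859 still inhibits current in CFTR-knockout pig bronchial cultures, and subtraction would erase such inhibition.

Neither adjustment is validated for kinetics, so refit from later on. Keep a time constant that holds steady, and otherwise report plateau inhibition.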